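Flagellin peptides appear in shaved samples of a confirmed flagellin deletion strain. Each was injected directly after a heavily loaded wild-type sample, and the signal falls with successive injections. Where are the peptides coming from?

They are almost certainly carryover from the wild-type injections. Flagellin is very abundant, and its peptides linger on the column, trap and autosampler needle, then wash out over successive runs, just as you see.

To confirm, run blanks until the signal disappears, then inject a deletion sample from a fresh vial. If flagellin persists there while the blanks are clean, suspect contamination during preparation, or peptides shared with another flagellin that the strain still makes.

Next time, run the deletion samples first, load less wild type, and put two washes and a blank between strains. Rerun the affected samples if you need quantification, since other abundant proteins will have carried over too. Turn off match between runs, which can transfer wild-type identifications to trace signals.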